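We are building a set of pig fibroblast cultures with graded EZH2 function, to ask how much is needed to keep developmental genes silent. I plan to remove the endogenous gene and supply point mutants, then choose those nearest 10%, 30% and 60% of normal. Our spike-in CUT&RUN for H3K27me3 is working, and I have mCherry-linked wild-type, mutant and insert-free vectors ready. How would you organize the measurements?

The 10% and 30% targets stand out, because that is where an error in your zero matters most. Add a catalytically dead EZH2 construct and let it define 0%.

Cells left without EZH2 can build up EZH1, possibly because it occupies the vacant PRC2 subunits. Supplying EZH2, even an inactive form, reverses the rise. Your insert-free cells may consequently keep methylation that the rescued cultures lose. Should that excess amount to a fifth of the range from dead to wild type, a true 30% mutant would read about 12%, and you would pick it for the wrong place in your series.

I would proceed in this order.

1. Align pig EZH2 with the appropriate human isoform and make the equivalent of Y731F, an active-site change away from binding surfaces.
2. Run bulk cultures side by side with dead, wild-type, candidate and insert-free vectors, plus a control-guide culture.
3. Introduce guide and rescue together. Sort on mCherry on day 7 for equal, near-endogenous expression and collect on day 14, adjusting for your fibroblasts if necessary.
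4. Test every protein, the dead one included, by western blot and co-immunoprecipitation. Probe all cultures for EZH1, which should be even across the rescues.
5. Sum spike-in-normalized signal over the same target regions to get S, and confirm that wild-type rescue resembles the control guide.
6. For each independent replicate, use activity (%) = 100 × (S_candidate − S_dead)/(S_WT − S_dead).
7. Record the insert-free culture separately on that scale.

Set aside candidates that are unstable or fail to assemble, and compare them with the insert-free cells, because their apparent activity may reflect EZH1. A candidate scoring zero might still have an intact active site but engage nucleosomes poorly.

Support for all this comes from one human leukemia line, with EZH1 implicated only by correlation. Step 7 tells you whether pig fibroblasts show the gap. If they do not, either zero serves.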